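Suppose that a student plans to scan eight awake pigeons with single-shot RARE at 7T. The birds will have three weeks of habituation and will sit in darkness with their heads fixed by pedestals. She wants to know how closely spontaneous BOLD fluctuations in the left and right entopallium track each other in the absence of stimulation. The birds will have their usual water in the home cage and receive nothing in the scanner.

**1. When is it worth giving pigeons water during a scan?**

It is worth considering in visual experiments, where habituated birds can close their eyes and appear to sleep through unrewarded lights. If video shows this and a combined response answers the question, the thing to try is approved overnight deprivation followed by a sip with each light, checking that the eyes then stay open. Drinking makes little difference to pigeons' head motion or image quality with single-shot RARE at 7T. The outcome is reported as a response to light plus water.

**2. Which feature of her project decides the matter?**

She is measuring spontaneous activity, so there is no light for a bird to miss. Sips would introduce sensory events, jaw movements and reward. These could drive both hemispheres together and alter the very correlation she wants, however clean the images were.

**3. What should she do?**

She should run an ordinary resting-state study, leaving cage water available and giving no sips. After routine preprocessing, she should correlate the left and right time courses as planned.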